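Calcein dye glows only after cellular enzymes activate it. Bright gut organoids are usually thought to pump it out poorly, yet those from microbially colonised animals can be brighter despite more pump in the tissue, possibly because activation is faster.

Malaria screens count parasites left in liver cells, so a kill registers only once the remains disappear. At doses toxic to the host, good compounds can seem inactive, possibly because the cells can no longer clear the remains.

Each readout contains a cellular task that the treatment may alter.

**Worked case**

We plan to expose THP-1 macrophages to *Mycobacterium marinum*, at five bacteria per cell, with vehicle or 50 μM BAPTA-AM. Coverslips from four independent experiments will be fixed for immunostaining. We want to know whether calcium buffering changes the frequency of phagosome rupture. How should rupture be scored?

The task here, equivalent to activating dye or clearing parasites, is gathering a marker at the wound. Blocking it would make ruptured phagosomes look sealed.

Galectin-8 fails in this way at phagosomes damaged by *M. tuberculosis*, and may well do so with *M. marinum*, which co-staining will test. Its recruitment apparently needs local calcium leakage, and BAPTA-AM nearly eliminates it while damage persists. Score rupture with galectin-3, which withstands chelation but mainly detects extensive lesions. For each arm, subtract mean positive compartments per uninfected cell from the infected value, and compare these differences, paired by experiment. Report galectin-8 separately, including the fraction of galectin-3-positive compartments carrying it.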